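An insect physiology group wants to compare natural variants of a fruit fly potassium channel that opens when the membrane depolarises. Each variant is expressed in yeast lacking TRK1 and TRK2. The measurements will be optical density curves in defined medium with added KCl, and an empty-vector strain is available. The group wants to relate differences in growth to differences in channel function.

In a simplified model, potassium influx is (b + c)K, where K is external concentration, b represents background uptake and c represents the channel. Growth requires a minimum influx J.

Empty vector therefore grows above K₀ = J/b, and channel-bearing cells grow above K₁ = K₀/(1 + c/b). Rescue is visible only between these limits.

Efficient uptake makes c/b large, so 1 mM works. A depolarisation-activated channel should be mostly shut near yeast's estimated −200 mV, making c/b small and pushing K₁ towards K₀. Selection must consequently sit just below K₀. This voltage explanation is untested, but it fits hERG rescuing around 5–10 mM and failing at 1 mM.

Labs' results are mixed, so measure the limits for the fly channel. Grow washed reference-channel and vector cells in the assay medium at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Calculate μ as the slope of ln(blank-corrected OD) against time. Compare variants where μ(channel) − μ(vector) is reproducibly greatest and μ(vector) remains near zero, confirming equal growth at 100 mM.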